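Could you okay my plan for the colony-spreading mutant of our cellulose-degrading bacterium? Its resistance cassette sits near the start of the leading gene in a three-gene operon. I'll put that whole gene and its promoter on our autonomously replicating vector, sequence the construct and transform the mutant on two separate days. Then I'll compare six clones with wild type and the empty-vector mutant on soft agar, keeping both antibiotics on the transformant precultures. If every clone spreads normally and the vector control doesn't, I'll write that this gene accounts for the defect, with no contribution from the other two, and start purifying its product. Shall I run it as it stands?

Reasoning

The claim is that restoring the first gene alone restores spreading. The cassette may also silence the two downstream genes, so the test works only if the plasmid supplies the first product while leaving the chromosome as it was.

Sequencing covers construct errors, the empty vector covers effects of the backbone and its selection, and six clones from two transformations make a chance suppressor unlikely. Plasmid loss on the agar would tend to weaken rescue, so it would not explain a positive result.

But the insert is homologous to the mutant locus. With the cassette near the start, almost the whole gene is available for a crossover downstream of it. Following that event through, I get the plasmid's promoter and an intact first gene joined directly to the chromosomal second and third genes. The entire operon is restored, with the disrupted copy and vector sitting upstream. Both resistances remain, so double selection would not remove these cells. The empty vector lacks that homology and would still fail to spread.

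Does autonomous replication rule this out? It makes integration unnecessary for maintenance, but does not prevent it, and an unstable replicon under selection can favour integrants. The same event could recur in independent clones, and a spreading assay could enrich a rescued minority at the colony edge. I don't know the frequency in this organism, but I consider it a real risk because it would mimic the desired result exactly.

I would run the plan with one addition before purifying anything. Test cells from the spreading edge of each clone by PCR for the original mutant locus and for the integration junction, pairing a vector primer with a downstream chromosomal primer outside the insert. If the locus is unchanged and the junction absent, conclude that loss of this gene explains the defect and proceed, without claiming that the other two have no role in spreading.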